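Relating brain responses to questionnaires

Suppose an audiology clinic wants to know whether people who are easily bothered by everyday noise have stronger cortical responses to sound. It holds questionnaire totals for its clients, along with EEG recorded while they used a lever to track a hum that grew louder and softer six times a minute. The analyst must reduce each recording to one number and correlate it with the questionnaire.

The customary number sums the fundamental and its harmonics, but continuous rating can generate those harmonics, so the correlation might reflect how clients work the lever. Instead, filter out the brief responses recurring each cycle, then measure log power at 0.1 Hz minus the mean of its two neighboring bins. Harmonics qualify only if they survive listening without rating. Lacking that control, even the fundamental is provisional.

Correlate only if scores exceed zero across clients and phase coherence exceeds chance. Slow sound may leave nothing reliable to correlate, and the score remains unvalidated as a measure of hearing sensitivity.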